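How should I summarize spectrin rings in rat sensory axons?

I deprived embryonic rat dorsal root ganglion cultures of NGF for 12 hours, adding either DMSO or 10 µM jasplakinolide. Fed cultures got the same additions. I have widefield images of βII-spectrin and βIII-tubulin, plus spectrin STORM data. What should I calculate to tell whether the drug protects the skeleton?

Best answer: STORM localizations come from whatever spectrin remains, so good rings can coexist with bare stretches. In mouse cultures, this dose keeps most regions periodic but empties some, whereas withdrawal disorders spectrin without reducing coverage. Evidence is narrow, so check your fed, drug-treated rat axons.

Choose axons by tubulin alone, staying distal because healthy proximal regions can look poorly periodic. Report two numbers: the fraction of tubulin centerline carrying spectrin, and the axial autocorrelation near 190 nm minus that near 95 nm. Calculate the second with and without empty segments.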